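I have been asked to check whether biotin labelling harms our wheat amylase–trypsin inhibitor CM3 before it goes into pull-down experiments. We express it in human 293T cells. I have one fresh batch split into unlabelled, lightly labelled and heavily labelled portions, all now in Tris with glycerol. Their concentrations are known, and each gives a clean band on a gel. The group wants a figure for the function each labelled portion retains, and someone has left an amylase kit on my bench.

First I need something that the unlabelled protein actually inhibits. The name suggests amylase or trypsin, but those activities belong to preparations from wheat. CM3 from 293T cells can lack both, as can 0.19, CM1 and CM3 from Pichia. With that kit I could get three flat curves and learn nothing about biotin.

I should choose by subunit and host, which points to α-glucosidase for this material. The evidence is thin, so I will treat these conditions as a starting point and prove them on the unlabelled portion.

1. I will exchange all portions into 100 mM phosphate, pH 6.8, and remeasure their concentrations, because Tris and glycerol can interfere with glucosidases.
2. I will dilute yeast α-glucosidase to about 0.1 U/mL in that buffer, adjusting until rates are linear.
3. I will hold 50 µL of enzyme with 50 µL of each CM3 dilution at 37 °C for 10–15 minutes.
4. I will add 50 µL of 1 mM p-nitrophenyl-α-D-glucopyranoside and read at 405 nm for 20 minutes. Substrate must stay near or below Km, or I could hide competitive inhibition.
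5. After subtracting no-enzyme slopes, I will calculate I = 1 − (rate with CM3 / rate with matched buffer).
6. Before spending labelled material, I need to see dose-dependent inhibition by unlabelled CM3, inhibition by acarbose and none from a mock purification. This also sets my dose range.
7. I will report retained activity as 100 × IC50(unlabelled) / IC50(labelled). If inhibition stays under 50%, I will use 100 × I(labelled) / I(unlabelled) at one dose where the response is roughly proportional.

Should the unlabelled portion do nothing, I will try α-glucosidase from another source and check folding by circular dichroism before blaming the batch. Even full retention will only describe this inhibition, so the pull-downs will need their own binding controls.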